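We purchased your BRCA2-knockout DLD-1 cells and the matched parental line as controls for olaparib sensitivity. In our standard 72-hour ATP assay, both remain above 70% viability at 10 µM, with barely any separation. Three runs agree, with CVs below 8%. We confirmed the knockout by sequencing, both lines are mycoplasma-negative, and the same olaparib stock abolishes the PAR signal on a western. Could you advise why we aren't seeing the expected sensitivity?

The most likely explanation is that 72 hours is too short. Olaparib kills BRCA2-deficient cells through damage accumulated over several rounds of replication, and the knockout grows more slowly than the parental line. Arrested, enlarged cells also retain plenty of ATP, which masks the early effect. Your checks make an inactive drug or technical noise unlikely.

We recommend a colony formation assay. Seed about 500 parental and 1,000 to 2,000 knockout cells per well in six-well plates, since the knockout plates less efficiently. Treat the next day with 1 nM to 10 µM olaparib and matched DMSO, refreshing every three to four days. Stain with crystal violet at 10 to 14 days and normalize each line to its own vehicle control. You should see at least tenfold separation.

If you prefer the ATP format, extend it to seven days, starting with roughly 300 to 1,000 cells per well in 96-well plates so that controls remain subconfluent. A dosing-day reading will confirm that both lines complete at least four doublings.

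Should the curves still overlap, repeat with your earliest frozen vial, as resistant cells can emerge in culture. You can also compare RAD51 foci four to six hours after irradiation, which should form only in the parental line. If the knockout forms them, please send us those results and your lot number.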